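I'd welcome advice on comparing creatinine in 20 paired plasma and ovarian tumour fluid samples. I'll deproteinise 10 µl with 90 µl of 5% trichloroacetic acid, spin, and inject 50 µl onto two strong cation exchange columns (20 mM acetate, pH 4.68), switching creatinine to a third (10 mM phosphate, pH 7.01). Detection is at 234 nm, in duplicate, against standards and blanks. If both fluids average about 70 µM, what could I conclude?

My first question is whether the peak would be creatinine alone, since many compounds absorb at 234 nm and tumour fluid may contain cell breakdown products. The separation is quite discriminating, though. Creatinine has a pKa near 4.8, so it is partly cationic and retained at pH 4.68, while urate, trichloroacetate and most neutral compounds pass through early. At pH 7.01 it becomes neutral, whereas stronger bases remain charged. An interferent would have to share the switching window, match creatinine again at the second pH, and absorb as much as roughly 7 µM creatinine in the original fluid to cause even a 10% error. I think that is unlikely.

I also wonder about injecting roughly 14 µmol of acid into a 20 mM buffer, which could shift retention relative to the switching window. That load is nearly identical for every sample, however, so standards prepared in the same acid will set the window correctly. The tenfold dilution leaves about 350 pmol per injection, which is ample for UV detection.

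I would take the result at face value: both fluids contain about 70 µM creatinine, an ordinary plasma concentration. That fits a small, unbound molecule equilibrating between blood and tumour fluid, with no sign of net accumulation or exclusion. I would report the fluid-to-plasma ratio for each pair, since ratios clustered near one would show that this holds in individual patients. It would not establish how quickly exchange occurs, or that larger or protein-bound substances behave similarly.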